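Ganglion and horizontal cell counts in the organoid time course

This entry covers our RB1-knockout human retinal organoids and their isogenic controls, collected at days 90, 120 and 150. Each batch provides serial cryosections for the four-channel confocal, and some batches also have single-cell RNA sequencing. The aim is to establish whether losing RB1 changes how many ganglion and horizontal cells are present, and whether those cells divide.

1. Stain each counting section for nuclei, Ki67, one lineage marker and one cone marker. Use SNCG or RBPMS for ganglion cells and PROX1 or LHX1 for horizontal cells. This step matters most, because proliferating cone precursors also carry SNCG and PROX1. Without exclusion, staining can suggest neuronal expansion while sequencing shows a falling share.

2. Never trade the cone channel for another lineage marker or move it to an adjacent section. Cone precursors can also transcribe GAP43, ELAVL3 and ONECUT1/2, and identity must be read within the counted cell.

3. Validate the cone marker in both genotypes. RXRγ reveals the misleading cells but marks some normal ganglion cells. If it excludes control neurons, try CRX or OTX2 and confirm tumor labeling.

4. Score through z-stacks so that cytoplasm is assigned to the correct nucleus. Enter lineage-positive, cone-negative cells as candidate neurons and double positives as cone-like, with Ki67 status for each.

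5. Calculate contamination as double positives divided by all lineage-positive cells, for every antibody and genotype. Prefer low values. RBPMS and LHX1 also need this test, since their specificity here is unproven.

6. Report Ki67-positive candidates divided by all candidates, and include counts per organoid, because tumor growth dilutes percentages.

7. Log each cell's position. Ganglion cells are mostly basal, so apical labeling warns of cone precursors.

8. Follow up cycling candidates with a panel containing VSX2, because progenitors also accumulate and can express PROX1.

9. Compare with sequencing where available, since this scheme has not been benchmarked. Remove doublets and annotate from many genes. When results conflict, search the proliferating cone cluster for the staining markers.

10. Interpret a deficit cautiously. Counts alone cannot distinguish blocked differentiation from earlier death.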